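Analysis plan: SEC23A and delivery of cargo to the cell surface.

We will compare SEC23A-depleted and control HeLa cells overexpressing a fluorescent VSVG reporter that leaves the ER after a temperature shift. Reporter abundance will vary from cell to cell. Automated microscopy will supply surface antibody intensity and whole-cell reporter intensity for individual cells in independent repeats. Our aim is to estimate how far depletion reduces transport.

The primary comparison will be made within expression bins. This knockdown impairs high expressers more than the modestly expressing majority, so a single mean would understate their defect and a brightness cap would remove it. Losses of nearly a third and about a tenth, respectively, are only rough expectations from sparse evidence.

1. We will include all healthy, reporter-positive cells, however bright and whether or not they show surface signal. We will verify that staining and detection are unsaturated.
2. Transport will be (surface − background) ÷ (total reporter − background), using each channel's own background.
3. As no standard cut-off exists, we will set boundaries from our total fluorescence distribution before comparing treatments, and use them for every condition.
4. We will compare depleted and control cells in each bin across repeats, confirm similar expression, and image more cells if bright ones are few.
5. We will repeat the comparison with shifted boundaries.

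Pooling will require a flat effect over a well-sampled range and similar overall expression. Failing that, each claim will be tied to its bin.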